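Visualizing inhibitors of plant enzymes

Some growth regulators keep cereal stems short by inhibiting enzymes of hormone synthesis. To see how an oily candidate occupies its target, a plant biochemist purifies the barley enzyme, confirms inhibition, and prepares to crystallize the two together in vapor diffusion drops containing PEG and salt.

The customary DMSO stock may fail here, because dilution lets the inhibitor precipitate and suppress crystal growth. When this occurs, replace the solvent before sacrificing occupancy with a lower dose. Dissolve dry compound to 10 mM in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, and deliver 0.2 µl into each 2 µl drop. The surfactant is thought to carry the compound in micelles. Because the formulation is little tested, run DMSO in parallel, include enzyme-free and inhibitor-free drops, and establish binding by omit map.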